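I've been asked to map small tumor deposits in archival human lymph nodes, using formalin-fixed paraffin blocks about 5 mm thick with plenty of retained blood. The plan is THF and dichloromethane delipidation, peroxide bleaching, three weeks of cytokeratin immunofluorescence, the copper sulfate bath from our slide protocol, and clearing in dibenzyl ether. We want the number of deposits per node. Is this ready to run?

One step has been borrowed from a different format, and it comes when the thing I want to measure is already in the sample. Whatever erases background at that stage also gets a chance to erase signal, and being tolerable in one format doesn't make it tolerable in another.

For me, that means copper meeting the cytokeratin label. Slides usually lose only a little, but cleared blocks can lose specific staining together with the autofluorescence. Copper probably affects the bound dye, though nobody has proved it. I'd miss small, faint deposits and might call an involved node clean, with a pleasingly dark background to reassure me. I couldn't rely on washing to recover them.

So it isn't ready, and the copper moves ahead of the antibodies. I'll bleach, wash, and give three hours in the dark at room temperature in 10 mM copper sulfate, buffered at pH 5 with 50 mM ammonium acetate. Two one-hour PBS washes and an overnight wash follow. The suppression will outlast my three weeks of staining.

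Other labs have had mixed outcomes, so I'll pilot this on a known positive node, with treated and untreated pieces and no-primary controls. Imaged identically at surface and center, the treated pieces should show dimmer blood and undiminished background-subtracted cytokeratin signal.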